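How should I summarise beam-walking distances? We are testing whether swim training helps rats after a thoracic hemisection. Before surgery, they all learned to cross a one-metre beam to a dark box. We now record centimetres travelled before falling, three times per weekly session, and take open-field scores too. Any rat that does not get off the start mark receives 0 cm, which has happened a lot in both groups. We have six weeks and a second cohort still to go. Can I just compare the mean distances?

Most people would average everything, zeros included, but that treats a rat that chooses to sit still as unable to walk the beam. Trained animals can stop cooperating after injury. If a fraction p decline regardless of ability, the mean falls to (1 − p) times its true value, so a quarter declining in each group erases a quarter of the difference. Throwing out all zeros flatters recovery by losing the truly disabled animals.

The fix that matters most is to log whether each run was attempted, apart from its distance. Commit to these rules before collecting more data.

1. Call it an attempt when the rat grips the beam with its forepaws and tries to move forward. Your lesion leaves the forelimbs working, which this definition requires.
2. Record video, and have someone unaware of group judge effort before measuring distance.
3. Give 0 cm, coded as inability, to a rat that tries but cannot advance. Give other attempts their distance.
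4. After sitting without effort or jumping off, allow a rest and two retries. Look for pain or illness and confirm that the rat can grip a cage lid. If it never tries, mark refusal and leave distance empty.
5. Keep fields for grip, hindlimb stepping, outcome, retries, distance, weight and open-field score.
6. Take session means over attempts, retaining inability zeros. With no attempts, the session is missing.
7. Show weekly refusal counts for each group. Impaired rats may be more reluctant, so repeat the comparison with refusals at 0 cm and say whether it matters.

Old zeros without video or notes cannot be reliably sorted. This criterion also has not been validated, so check agreement with a second blinded rater. Re-examine zeros from rats that step with weight support on the floor, and compare late deterioration with body weight. Use your own refusal rate to size cohort two, and rely primarily on open-field scores unless participation proves good. You may still find no effect of swimming.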